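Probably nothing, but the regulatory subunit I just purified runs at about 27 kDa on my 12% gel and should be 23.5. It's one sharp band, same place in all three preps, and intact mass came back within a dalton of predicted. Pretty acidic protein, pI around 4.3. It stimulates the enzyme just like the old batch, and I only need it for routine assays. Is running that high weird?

No, that's quite normal for an acidic protein, and yours is fine to use. Proteins with a lot of negative charge tend to bind less SDS and migrate more slowly than standards of the same size, so an extra 3.5 kDa at a pI of 4.3 is unremarkable.

The intact mass settles it, because a match within a dalton rules out an uncleaved tag, extra sequence or any modification big enough to explain the shift. With a sharp, reproducible band and normal stimulation as well, you have nothing further to check.

Put "23.5 kDa, runs at about 27 on a 12% gel, mass confirmed" in the prep notes so the next person doesn't wonder, and carry on with your assays.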